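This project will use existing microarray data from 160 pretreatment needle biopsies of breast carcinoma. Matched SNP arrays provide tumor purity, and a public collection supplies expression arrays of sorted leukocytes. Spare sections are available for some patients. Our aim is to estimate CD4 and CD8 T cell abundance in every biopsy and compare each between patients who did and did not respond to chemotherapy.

**Initial estimates.** We will retain immune signature genes inversely related to purity (r ≤ -0.2, P ≤ 0.05) and batch-correct biopsy and leukocyte arrays jointly. References will be medians of at least ten arrays per population, with one representative for populations correlated at 0.9 or above. The highest 1% of signature genes in each reference will be excluded throughout. Using unlogged intensities, we will minimize Σ_g (Y_g − Σ_c f_c X_gc)² subject to f_c ≥ 0, where Y denotes the biopsy, X the references, g genes and c populations.

**Principal safeguard.** Reference filtering leaves in genes that are moderate in leukocytes but exceptionally bright in biopsies. As with sequencing, these can dominate squared error and transfer signal between the similar CD4 and CD8 profiles, creating an apparent biological opposition. Before opening the response labels, we will therefore proceed as follows.

1. We will compute Pearson r between the subset estimates across biopsies and accept the initial fit if it exceeds -0.3.
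2. Otherwise, we will record the brightest remaining signature gene on each biopsy array.
3. All recorded genes will be withdrawn from every biopsy and reference, so that patients remain scored on identical genes.
4. We will refit and repeat steps 2 and 3 until r exceeds -0.3. The last fit will supply the response comparison.

**Fallback.** Total T cells will replace the subsets only if anticorrelation persists or discriminating markers are depleted.

**Verification.** The threshold is a working convention, and gains in accuracy have not been shown against measured counts. We will confirm that gene losses are small and compare estimates with CD4 and CD8 staining of spare sections. An inverse relationship supported by staining will be retained.

**Reporting.** We will list withdrawn genes and the first and last correlations, drawing no conclusion from the last because the procedure selects it. Each population will be compared across patients only, and no CD4:CD8 ratio will be derived.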